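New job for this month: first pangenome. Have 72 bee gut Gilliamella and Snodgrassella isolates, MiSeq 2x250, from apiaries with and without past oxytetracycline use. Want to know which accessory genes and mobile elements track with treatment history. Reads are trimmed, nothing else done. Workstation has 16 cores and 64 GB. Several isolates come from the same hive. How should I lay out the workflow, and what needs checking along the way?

Build separate pangenomes for the two genera, and treat apiary as the unit of replication for treatment. Your workstation is ample.

Assemble with Shovill, three jobs at a time with five cores and about 18 GB each. Check with QUAST and CheckM2, aiming for at least 30x depth, over 95% completeness and under 5% contamination. Then run FastANI against type strains, because both genera contain multiple species, which separate at about 95%.

Annotate everything with one Bakta database version, run Panaroo in strict mode, and build core trees with IQ-TREE. Compare with sensitive mode, since strict cleaning can discard rare plasmid genes. Analyse well-sampled species separately, and use SNP distances to collapse near-identical isolates from the same hive.

Find resistance genes with AMRFinderPlus, plasmids and prophages with geNomad, and insertion sequences with ISEScan. Inspect tet neighbourhoods in Bandage, as repeats often break these contigs and may need long reads. For tet genes and any plasmid you plan to report, check absences by mapping the reads, since even a good assembly can occasionally drop a whole plasmid.

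Before testing, tabulate species, hive and apiary against treatment to spot confounding. Test tetracycline genes such as tet(B) first, using a mixed model with hive nested within apiary. Then screen the remaining genes with pyseer, correcting for relatedness and multiple testing. With 72 isolates this is exploratory, so favour hits that recur across apiaries and lineages.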